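Dear student,

A bifidobacterium given 2% of a milk sugar can reach only about half the density it manages on a third as much. Nobody knows why, and its main fermentation products don't seem responsible. Screen it only at the customary rich level, and you will call a good grower mediocre.

Chemists meet something similar when measuring fluorine as gallium fluoride in a furnace. Heat forms the molecule, but extra heat lets calcium depress the reading, probably by capturing fluorine, and lets phosphate inflate it. These cases share only a shape: a necessary input helps up to a point and then harms. Now to your plan.

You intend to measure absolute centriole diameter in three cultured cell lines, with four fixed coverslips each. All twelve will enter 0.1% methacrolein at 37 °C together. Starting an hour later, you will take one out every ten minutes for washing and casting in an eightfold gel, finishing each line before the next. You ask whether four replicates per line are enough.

Before counting replicates, notice that your queue gives one reaction a long and steadily increasing run. When a response has a peak, extra exposure can carry each sample further down the far side. Anchoring time is your sugar or furnace heat, and centriole expansion is what declines, probably through overfixation. Dividing by the gel factor will make every line too narrow, and probably the last line narrowest. More replicates would only make that false difference more convincing.

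The analogy can't locate the peak, but for this treatment it is known to be about 7–10 minutes. Centrioles are some 15% smaller by 20 minutes, and a third smaller by three hours. So stagger the starts, give every coverslip eight minutes, and wash at once in PBS, three times for five minutes. Mix the lines across the casting order. Before settling replicate numbers, measure about 20 end-on centrioles in a line whose native diameter is established with your marker, and confirm that they expand as much as their gel.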